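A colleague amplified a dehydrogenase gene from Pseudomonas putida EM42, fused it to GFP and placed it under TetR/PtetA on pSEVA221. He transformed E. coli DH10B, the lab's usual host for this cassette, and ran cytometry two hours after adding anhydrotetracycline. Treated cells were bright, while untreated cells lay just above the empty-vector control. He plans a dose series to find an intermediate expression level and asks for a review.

The plan is sound. These components deserve a second look when the plasmid is moved into P. putida. In an EM42-derived host, a TetR/PtetA cassette on pSEVA221 can be nearly fully active without inducer, giving about 1-fold induction despite good control in E. coli. Support for that is limited, and other cassettes of the same name do respond in the species, so anyone making the move should test their exact construct.

Here, however, P. putida supplied only the coding sequence. The regulator is operating in its usual E. coli host, and the dim untreated cells show that it is repressing.

He should go ahead with a dilution series from zero to his full inducer dose, keeping starting density and sampling time constant. He can subtract the empty-vector median from each sample median, plot the result against concentration and choose the dose nearest his target. A look at that histogram will confirm whether the cells express uniformly. There is no reason to change the regulator.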